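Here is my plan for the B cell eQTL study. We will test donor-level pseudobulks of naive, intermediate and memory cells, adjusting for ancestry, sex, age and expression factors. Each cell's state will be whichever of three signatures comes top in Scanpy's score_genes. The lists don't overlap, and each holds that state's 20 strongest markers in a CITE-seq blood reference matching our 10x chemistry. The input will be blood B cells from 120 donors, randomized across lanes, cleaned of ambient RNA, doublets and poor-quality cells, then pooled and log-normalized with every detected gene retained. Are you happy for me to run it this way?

For each cell, score_genes returns the mean expression of your markers minus the mean of control genes drawn from similar expression bins in your dataset. You want the largest of three such differences to identify the cell's state. That requires each score to rise in the right cells, and it also requires the three scores to share a scale.

Your design supports the first requirement. The reference matches your tissue and chemistry, the lists do not overlap, and removing doublets and ambient RNA limits artificial mixtures. Randomizing lanes also makes systematic confounding with genotype unlikely.

Nothing in the plan establishes the common scale, though. Twenty strong naive markers can swing much further than the twenty best intermediate markers, since intermediate cells share much of their expression with their neighbours. Subtracting controls does not equalize those ranges. Nor does it guarantee a common zero: with every detected gene retained, many bins are filled by barely expressed genes, and the top bin spans a wide range. Highly expressed markers can therefore sit above their controls in nearly every B cell, giving one list a head start. Each score could rank cells sensibly while the comparison between them picks the wrong winner.

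The resulting risk is that your pseudobulks mix states in proportions that vary by donor. That could dilute state-specific effects or make a variant affecting cell composition look like an eQTL, and expression factors would not reliably repair it.

I would hold the eQTL run for one check using data you already have. Apply your exact preprocessing and scoring to the reference B cells, and tabulate the winning scores against their protein-supported labels, paying particular attention to intermediate cells. This is a generous test, because the markers came from those cells. If all three states are recovered with high purity and few losses, keep your rule. If one is substantially absorbed by another, assign states with a classifier trained on the reference labels, and run the rest of the analysis as planned.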